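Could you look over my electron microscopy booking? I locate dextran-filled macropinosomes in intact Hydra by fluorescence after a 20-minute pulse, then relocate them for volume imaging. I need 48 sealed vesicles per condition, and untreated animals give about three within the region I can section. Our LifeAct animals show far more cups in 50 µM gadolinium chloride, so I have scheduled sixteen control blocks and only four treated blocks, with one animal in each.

Schedule sixteen treated blocks as well. The number of animals is your target divided by the control vesicle yield in the same region, which is 48 divided by 3. Four blocks would probably supply about twelve vesicles.

Your saving comes from LifeAct, which reports cups, whereas you are sectioning the product of successful closure. In intact Hydra, this dose markedly increases cups without detectably increasing dextran-filled macropinosomes after a 20-minute pulse. That is possible because a stalled cup adds to the count for as long as it persists, even if it never seals. Changing microscopes does nothing to turn those cups into vesicles.

The uptake evidence is limited and leaves room for a modest effect, so check by fluorescence before giving up any blocks. Pulse both groups in parallel, wash, and count retained dextran vesicles in at least three independent preparations of about ten animals per condition. Analyze animals as nested within preparations, and cut the booking only if that count rises. In any case, tally filled vesicles in your first treated batch before you embed it.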